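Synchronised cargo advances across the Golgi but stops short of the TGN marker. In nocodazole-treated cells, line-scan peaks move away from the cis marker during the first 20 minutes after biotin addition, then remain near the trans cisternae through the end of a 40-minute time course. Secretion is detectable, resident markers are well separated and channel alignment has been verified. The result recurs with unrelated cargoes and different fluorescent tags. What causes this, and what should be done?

Most likely, two pools are blurring together. Cargo keeps arriving from the ER after biotin addition, so cis and TGN pools can mimic one trans peak. Direct exit from trans cisternae remains debated and may vary between systems, so check in your cells.

Follow position and integrated Golgi fluorescence for 60 to 90 minutes with cycloheximide present. The peak should approach the TGN marker as the ER empties, with a furin-tail reporter as a positive control. Falling intensity indicates export, whereas persistent signal would justify checking the temperature and comparing secretion without nocodazole.

Before inferring bypass, look for separate cis and TGN pools by immuno-EM at 25 to 40 minutes, and test whether a soluble furin-site reporter is secreted cleaved. Cleavage alone isn't decisive, since furin also acts after the Golgi.

Meanwhile, measure transit from the first 20 minutes, without calling the plateau the exit position.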